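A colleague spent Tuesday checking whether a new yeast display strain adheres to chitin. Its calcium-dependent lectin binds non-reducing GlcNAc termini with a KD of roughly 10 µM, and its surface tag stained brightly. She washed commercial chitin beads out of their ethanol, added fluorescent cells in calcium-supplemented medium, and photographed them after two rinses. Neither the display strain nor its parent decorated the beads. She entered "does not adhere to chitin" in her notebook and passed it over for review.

Adhesion counts for an end-binding lectin depend on how many chain ends a cell can reach at once. A bead can be rich in chitin yet offer very few, because the chains are long and their tips may lie within crystalline material. Abundant display then provides little avidity, so her entry claims too much.

She should repeat the experiment with partially chitinase-digested beads, keeping untreated ones for comparison. Internal cuts by a mixed endo- and exochitinase preparation generate fresh non-reducing termini. Conditions need tuning, but 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 or 240 minutes is an untested place to begin. Thorough washing afterward removes competing soluble sugars.

Both strains should meet both kinds of bead in medium containing 10 mM CaCl₂. After identical rinses, she should score attached/(attached + free) across about ten fields, without mistaking yeast clumps for attachment. The lightest treatment that separates the strains on intact beads is sufficient, and the change can be nearly all or nothing. Poor end access remains an inferred explanation, based on one lectin and one bead source.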